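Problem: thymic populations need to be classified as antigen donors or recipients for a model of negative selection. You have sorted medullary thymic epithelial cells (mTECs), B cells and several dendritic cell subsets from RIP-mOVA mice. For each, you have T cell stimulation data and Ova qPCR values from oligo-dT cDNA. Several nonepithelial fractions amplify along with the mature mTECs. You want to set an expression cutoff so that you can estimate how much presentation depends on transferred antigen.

Most people first tighten the sort, repeat the DNase treatment and put the cutoff just above the dendritic cell signal. Cleanup cannot remove RNA that belongs to the sorted cells, however, and that cutoff assumes the answer.

Expect ordinary qPCR to detect Ova in multiple antigen-presenting subsets in RIP-mOVA, even though RIP-OVAhi, with the same promoter, gives signal only in mature mTECs. Oligo-dT copies polyadenylated antisense RNA as well as message, and both yield the same amplicon. Whole populations could therefore be misclassified. Chimeras that attribute tolerance to stroma do not reveal which cells contain the RNA.

Resolve the strand before assigning any roles.

1. Test every subset, including plasmacytoid dendritic cells, beside its nontransgenic equivalent.
2. Calculate 2^(−ΔΔCt) for Ova and an epithelial marker, calibrating both to mature mTECs. Carryover is unlikely where Ova greatly exceeds the marker.
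3. Return to the RNA for the decisive step. Prime one reverse transcription with the reverse primer to copy sense RNA and another with the forward primer to copy antisense RNA. Run a third with enzyme but no primer. If it gives substantial signal, change to tagged primers.
4. Convert the results to copies using standard curves and subtract background. Record sense copies (S) and S/(S+A), where A is antisense copies. A low fraction does not mean that sense RNA is absent.
5. Verify the location of sense RNA by in situ hybridization with cell markers.

Count a population as a recipient only if it lacks sense transcript and stimulates specific T cells without added peptide. Where presenting dendritic cells have sense RNA or an unresolved signal, enter their antigen source as unknown.

Antisense transcription is a plausible explanation, but true dendritic cell expression is still possible, and this protocol needs validation in your laboratory. If ambiguity persists, RIP-OVAhi offers a cleaner test, though you would then be modeling a secreted antigen.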